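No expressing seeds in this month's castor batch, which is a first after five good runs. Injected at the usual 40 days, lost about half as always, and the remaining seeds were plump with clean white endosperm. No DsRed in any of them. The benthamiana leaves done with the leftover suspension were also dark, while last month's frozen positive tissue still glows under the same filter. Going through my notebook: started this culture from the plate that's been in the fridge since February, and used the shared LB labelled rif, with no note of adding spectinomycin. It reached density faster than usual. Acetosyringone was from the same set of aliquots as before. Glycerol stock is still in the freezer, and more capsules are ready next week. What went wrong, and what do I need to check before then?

Most likely your culture lacked the binary plasmid. Rifampicin selects only for the Agrobacterium background, so without spectinomycin, cells from an old plate that had lost the plasmid could take over. The other good candidate is a rifampicin-resistant contaminant, which would also explain the fast growth. The dark benthamiana points to the inoculum, and the glowing frozen tissue clears your optics. Acetosyringone is unlikely to be responsible.

Streak the glycerol stock today on fresh plates with rifampicin, spectinomycin and any antibiotic your helper plasmid needs. After two or three days at 28 °C, check a few colonies by PCR for the insert and grow positives under full selection. Infiltrate benthamiana straight away, as DsRed should show in about three days, and inject the capsules from a clone that glows. If time is tight, start a liquid culture directly from the stock too.

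To confirm the cause, streak any leftover culture, or the old plate, on rifampicin with and without spectinomycin. Growth only without it fits plasmid loss, while large overnight colonies or an odd appearance suggest contamination.

If the stock fails selection or PCR, retransform with verified plasmid. If it passes but the leaves stay dark, remake the buffer and acetosyringone. From now on, restreak monthly and keep including the leaf control, which has saved you troubleshooting the castor.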